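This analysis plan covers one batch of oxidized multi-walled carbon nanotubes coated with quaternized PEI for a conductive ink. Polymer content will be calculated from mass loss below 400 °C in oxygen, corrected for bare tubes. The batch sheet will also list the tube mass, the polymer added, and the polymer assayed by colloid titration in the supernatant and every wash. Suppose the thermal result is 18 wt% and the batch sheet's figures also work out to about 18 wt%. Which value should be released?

Thermogravimetric analysis (TGA) records total mass change without identifying what was lost. This becomes a problem with quaternized hyperbranched PEI on oxidized multi-walled tubes heated in oxygen, where the early loss can far exceed the nitrogen-derived polymer content plus the bare tubes' loss. Some tube carbon likely burns alongside the coating. With only a curve and a blank, we would therefore estimate loading from nitrogen.

For this batch, however, the titrations provide an independent balance. Polymer added minus polymer recovered depends on neither burning nor nitrogen recovery. If TGA were counting much tube carbon as polymer, its result would lie clearly above that balance. Their agreement supports the thermal value.

The analysis will proceed as follows:

1. Calculate the loading of the washed, dried batch from its blank-corrected loss below 400 °C.
2. Calculate bound polymer as the mass added minus the mass in the supernatant and all washes.
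3. Express this as 100 × bound polymer/(tubes + bound polymer), and record it beside the TGA result.

Given the stated agreement, we will release 18 wt% as this batch's loading.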